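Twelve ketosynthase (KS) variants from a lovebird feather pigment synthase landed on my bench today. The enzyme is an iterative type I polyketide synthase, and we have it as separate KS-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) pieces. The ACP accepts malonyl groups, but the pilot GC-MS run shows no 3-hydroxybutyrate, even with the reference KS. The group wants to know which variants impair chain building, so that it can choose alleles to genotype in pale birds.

I cannot shortlist alleles until the reference enzyme makes product. An excised ACP can load normally yet give nothing with its own active KS, so this assay might label every variant defective. New linkers and longer incubations may leave that unchanged. My first move is to add free-standing *E. coli* holo-ACP as a parallel carrier. Support for this is narrow, although a bird enzyme is the likeliest to benefit.

1. I will check both carriers for phosphopantetheine by mass spectrometry and match their holo concentrations.
2. I will verify KS priming and malonyl loading, including a no-AT control. If either fails, I will prepare acetyl-ACP and malonyl-ACP from apo-ACP, the matching acyl-CoA and Sfp.
3. Each 50 µL reaction gets 100 µM ACP, 5 µM reference KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH. The buffer is 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol.
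4. After three hours at room temperature, I will release product with 0.35 M KOH at 65 °C for 20 minutes, acidify, extract with ethyl acetate, dry and silylate. GC-MS against a standard will identify 3-hydroxybutyrate.
5. Omitting KS, adding cerulenin or changing the catalytic cysteine to alanine must suppress the peak.

If only the bacterial carrier works, the reference KS is competent and I will screen all twelve with that carrier. This scores a single condensation, so it cannot establish native rates or feather color. Candidate alleles deserve confirmation in the full-length enzyme.

If neither carrier works, I have no basis for a shortlist. I will check that the KR reduces each acetoacetyl-ACP and consider keeping the ACP tethered. I will also try the intact synthase, since the KS fragment itself may be at fault.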